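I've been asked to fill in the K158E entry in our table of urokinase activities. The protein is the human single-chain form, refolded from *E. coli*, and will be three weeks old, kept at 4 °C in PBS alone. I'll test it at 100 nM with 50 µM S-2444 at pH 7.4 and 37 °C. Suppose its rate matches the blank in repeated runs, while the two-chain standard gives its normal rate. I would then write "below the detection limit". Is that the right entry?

What I need to do first is read the mutant against both controls. The normal standard shows that the assay works, and the match to the blank shows that the mutant contributes nothing detectable. Its buffer contains no inhibitor, so there is no benzamidine carryover to conceal a rate.

I would worry about the stock's age if I had a positive signal to interpret. Refolded wild type becomes some ten times as active after an uninhibited month in the cold, and even K158E reads a little higher. A small rate could then come largely from a trace of active enzyme, and I could only call it an upper limit.

Here, though, I have no signal to assign. Contaminating active enzyme could only have pushed the reading up. If precursor and contaminant together are undetectable, the precursor alone must be too. Making a new batch and storing it inhibited would not change that conclusion.

Given those readings, I'll list the assay conditions and detection limit, and enter K158E as "below the detection limit".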